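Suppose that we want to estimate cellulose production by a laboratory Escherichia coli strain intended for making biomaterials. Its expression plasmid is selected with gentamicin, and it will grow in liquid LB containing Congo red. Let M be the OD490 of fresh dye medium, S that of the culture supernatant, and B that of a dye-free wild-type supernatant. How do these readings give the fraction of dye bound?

The usual formula, [M − (S − B)] / M, counts all missing dye as bound, including any precipitate. In absorbance units, M = dissolved + bound + precipitated, and S − B = dissolved. The numerator therefore equals bound + precipitated, and these readings cannot separate the two.

Gentamicin precipitates Congo red in LB, making the second term positive. That knowledge comes from uncontrolled bench observations in Pseudomonas aeruginosa assays, and we should assume the same for E. coli in this broth. Reserve gentamicin for plasmid maintenance, obtain M, S and B from gentamicin-free preparations, and then apply the formula.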